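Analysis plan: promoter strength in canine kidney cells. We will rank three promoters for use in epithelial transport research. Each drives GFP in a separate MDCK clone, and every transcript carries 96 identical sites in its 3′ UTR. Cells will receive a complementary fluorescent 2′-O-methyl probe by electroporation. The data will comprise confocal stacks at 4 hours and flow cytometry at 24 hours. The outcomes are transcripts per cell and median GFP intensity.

Each spot arises when many beacons bind one transcript in a living cell, so the label can influence the quantity being measured. Micromolar loading can elevate target mRNA and protein in some lines, possibly through stabilization, although the mechanism is unconfirmed. Choosing the brightest dose could therefore distort the promoter comparison.

For each clone, we will load 0, 0.05, 0.1, 0.2, 0.4, 0.8, 1.6 and 5 µM and assess two separate criteria.

Detection will be scored at 5 hours against coding-region single-molecule FISH. Spots will be identified independently in three dimensions, and matches divided by each channel's total. The fraction of FISH spots matched will define the plateau.

Perturbation will be scored by quantitative RT-PCR and flow cytometry at 4 and 24 hours, relative to the zero-dose electroporation. FISH agreement cannot substitute, since any extra transcripts appear in both channels.

Promoters will be ranked at each clone's lowest plateau dose that preserves expression. We anticipate 0.4-0.8 µM, but this range is unverified in these cells.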